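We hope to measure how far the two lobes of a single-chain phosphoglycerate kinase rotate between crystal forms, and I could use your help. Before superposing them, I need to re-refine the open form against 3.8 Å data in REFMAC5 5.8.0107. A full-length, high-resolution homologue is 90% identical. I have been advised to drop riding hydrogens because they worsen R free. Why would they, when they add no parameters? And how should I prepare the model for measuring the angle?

The reason is unsettled, but the effect is clear. In REFMAC5, riding hydrogens usually raise R free by about half a percentage point for single-chain proteins worse than 3 Å. Omitting them usually lowers it whatever the cause. That describes fit to withheld reflections, and whether omission costs anything in geometry remains open.

Use `MAKE HYDROGEN NO`, and leave weighting automatic, since hand-tuning usually does slightly worse. Add `TWIN` if the data are twinned. Make ProSMART restraints from your homologue with `-restrain_all -side -sigmatype 0`, and run 40 cycles with `EXTERNAL WEIGHT SCALE 10`, `EXTERNAL WEIGHT GMWT 0.02` and `EXTERNAL DMAX 4.2`. Follow with a separate 20-cycle jelly-body run using `RIDG DIST SIGM 0.01` and no external restraints.

That sequence wins on R free most often, though not for a majority of structures, so let LORESTR compare alternatives. Take the model with the lowest Q-score, which combines R free and MolProbity percentile. Superpose it on the other form using one lobe, then measure the rotation needed to align the second.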